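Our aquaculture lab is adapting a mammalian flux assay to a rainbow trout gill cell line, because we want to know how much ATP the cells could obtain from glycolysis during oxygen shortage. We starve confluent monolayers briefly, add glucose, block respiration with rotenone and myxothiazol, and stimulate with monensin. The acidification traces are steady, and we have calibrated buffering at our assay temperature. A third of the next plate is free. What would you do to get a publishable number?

I would fill that space with monolayers given no sugar, half on glutamine alone and half on pyruvate alone, and put them through the whole protocol on the same schedule. Stopping respiration removes respiratory acid, but it does not guarantee that everything left is glycolytic. Mammalian cells can retain an apparent capacity near one sixth of their glucose value without any sugar. Even that is thinly documented, and your plate will have to supply the trout figure.

Using the readings after monensin, calculate (acidification − cell-free background) ÷ buffering power ÷ protein, with buffering measured for each medium. At one ATP per proton, this gives G with glucose and B without it. Publish both, along with B/G.

Then see whether your claims about ATP supply still stand using G − B, worked out separately for each independent run. Describe that as a sensitivity analysis, since glucose might alter the background.

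To firm up the absolute number, measure lactate release in glucose and glutamine wells during the same window. Subtraction gains support if protons outnumber lactate by roughly B with glucose.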